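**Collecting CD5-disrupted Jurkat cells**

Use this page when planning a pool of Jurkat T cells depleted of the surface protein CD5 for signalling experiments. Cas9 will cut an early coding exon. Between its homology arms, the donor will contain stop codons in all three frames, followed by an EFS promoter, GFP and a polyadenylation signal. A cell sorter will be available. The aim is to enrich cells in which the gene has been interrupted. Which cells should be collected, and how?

Collect the green cells by ordinary sorting. Separately driven GFP is a concern when a donor must also express a replacement coding sequence from the gene's native promoter. At SH2D1A in T cells from a patient lacking the protein SAP, that combination leaves about half the cells green with SAP unrestored. Our donor carries no replacement sequence. Its job is to interrupt CD5, which it does whether the native promoter stays active or falls silent.

1. Start with a healthy, actively growing culture, because homology-directed insertion works best in dividing cells.
2. Deliver Cas9, guide RNA and donor using the normal Jurkat electroporation settings. Keep a mock-treated sample for setting the fluorescence gate, and the customary donor-only sample for following transient expression.
3. Return the cells to warm medium and passage them until fluorescence in the donor-only sample has faded. Free donor can produce GFP for a while, and sorting too early would collect cells with no insertion.
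4. Resuspend the cells in sorting buffer, add a viability dye and pass them through a strainer. This prevents clogs and lets you exclude dead cells, whose autofluorescence can resemble weak GFP.
5. Gate on live single cells, then draw the GFP gate above the mock-treated background. Excluding doublets stops unedited cells from being carried along with green ones.
6. Sort into complete medium and let the cells recover at their usual density, since very sparse cultures grow back slowly.
7. Expand the pool and freeze early vials, so that later experiments can start from the same population.
8. Label it as enriched for CD5 disruption. As with any such sort, an insertion in one allele is enough to give fluorescence, so the label should describe an enriched pool.

Order the donor as drawn, with its EFS promoter, and book the sorter.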